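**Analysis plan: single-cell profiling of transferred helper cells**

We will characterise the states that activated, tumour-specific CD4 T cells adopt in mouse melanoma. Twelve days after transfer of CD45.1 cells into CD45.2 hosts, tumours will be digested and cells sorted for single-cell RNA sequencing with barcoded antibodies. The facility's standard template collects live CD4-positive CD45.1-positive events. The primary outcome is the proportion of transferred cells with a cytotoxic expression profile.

The template requires CD4 after twelve days of antigen exposure, when many donors may lack it. Because those donors tend to express more granzyme and co-produce cytokines less often, omitting them would bias the primary outcome downward, beyond repair after sequencing.

We will therefore sort live singlets on CD45.1 alone, without CD4 enrichment, against a tumour-bearing, no-transfer control. Barcoded anti-CD4 will assign subsets afterwards, and outcomes will be reported overall and by subset. As supporting evidence is limited, we will measure the CD4-negative fraction in every tumour.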